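A biochemist naturally assumes that if capturing one membrane protein recovers another, the reverse experiment will work too. Often it fails, possibly because a tag is hidden or the complex comes apart. Insisting on both directions removes true subunits from the list.

A microbiologist may equally assume that any bacterium isolated by its binding to a protein must be detectable in the starting mixture. Rare binders, however, can emerge only after enrichment. Each assumption turns supporting evidence into a veto, and the remedy begins with examining what was vetoed.

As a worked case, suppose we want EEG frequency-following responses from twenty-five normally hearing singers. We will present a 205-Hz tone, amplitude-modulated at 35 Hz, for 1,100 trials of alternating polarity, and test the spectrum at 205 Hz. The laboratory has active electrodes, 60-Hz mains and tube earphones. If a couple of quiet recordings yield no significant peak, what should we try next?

Again one missing observation can overrule all other evidence, which penalises atypical positives. The carrier peak holds the veto, as reverse capture and prior detection did. A singer following another component of the sound would be dismissed or needlessly retested. Unlike the bacteria, which need culturing, these rejects can be examined with existing data.

Try the sidebands, because a healthy listener's response can be detectable there and not at the carrier, perhaps through individual differences in encoding. They lie at 170 and 240 Hz, but the latter is a mains harmonic and must go. Specify 170 and 205 Hz beforehand, subtract the polarity averages, and test both at 0.025 in all twenty-five singers. Check leakage with the tube clamped. Count either peak as a response, and reserve "not detected" for recordings with neither.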